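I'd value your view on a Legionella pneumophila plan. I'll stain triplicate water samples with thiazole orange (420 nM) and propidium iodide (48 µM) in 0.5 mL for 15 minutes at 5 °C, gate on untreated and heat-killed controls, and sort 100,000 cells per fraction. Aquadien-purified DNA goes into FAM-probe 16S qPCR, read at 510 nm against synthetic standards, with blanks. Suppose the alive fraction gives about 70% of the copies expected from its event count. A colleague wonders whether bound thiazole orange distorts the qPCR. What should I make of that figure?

A recovery of 70% corresponds to a delay of about half a PCR cycle, so small effects deserve consideration. Thiazole orange is a reasonable suspect because it binds DNA, fluoresces in the FAM channel and is absent from the synthetic standards.

The amount available is small, however. Sorting leaves most of the staining solution behind. The 100,000 genomes, at about 3.4 million base pairs each, contain roughly 0.6 pmol of base pairs. Even at one dye molecule per two base pairs, with all of it reaching a 20 µL reaction, bound dye would contribute only about 15 nM. Related dyes are routinely used in qPCR at several hundred nanomolar or more. The binding is also reversible, so lysis and purification should remove most of it without impairing DNA recovery. Any remainder would add a little background, largely removed by baseline subtraction, while the probe generates the rising signal. Appreciable distortion is therefore unlikely.

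The larger issue is that the standards bypass sorting and extraction. Some recorded events never deliver a cell to the tube, and some DNA is lost during lysis and purification. As a rough illustration, 90% delivery and 80% extraction recovery give 72% overall. The expected value should also allow for the three 16S copies per L. pneumophila genome, and it assumes that the gated events are Legionella, which matters if the water contains other bacteria.

The figure is best read as ordinary, quite good recovery for a sorted and extracted sample. It is not evidence of dye interference, nor does it mean that 30% of the alive fraction was dead. The plan can proceed as written. If the colleague wants direct reassurance, equal aliquots of stained and unstained cells can be extracted and amplified side by side, and they should agree within normal assay variation.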